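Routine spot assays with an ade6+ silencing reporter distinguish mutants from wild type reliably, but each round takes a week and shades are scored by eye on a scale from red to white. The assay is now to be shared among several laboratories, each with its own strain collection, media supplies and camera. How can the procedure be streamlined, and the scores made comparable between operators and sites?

Replace scoring by eye with measured color, scaled to the same reference strains on every plate. Shared controls absorb much of the variation in media and cameras, so the sites don't need identical equipment.

Distribute frozen stocks of a red wild type, a stable pink mutant and a white strain with native ade6+ from one laboratory. Each site should also include its own parental strain and a matched clr4∆, and confirm its reporter insertion and endogenous ade6 allele. M210 and M216 give different shades, and with otr1R::ade6+, clr4∆ tends to be nearly white in M210 but pink in ade6-DN/N, so whiter need not mean less heterochromatin. That difference varies between labs, so check it at each site. Across backgrounds, compare where each mutant falls relative to its own parent and clr4∆.

Standardize the medium next, because the adenine content of yeast extract varies by lot. Use a defined medium such as PMG with 10 mg/L adenine and a fixed volume per plate, or share one lot of yeast extract if growth is too slow. Spot 5 µL at an OD600 of about 0.1 in triplicate, avoid the plate edges, and incubate at 30°C.

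Photograph plates with the lids off in a diffuse light box, using manual settings, RAW format and the same model of color card. One shared script should correct the color, measure median CIELAB a* in each spot's center, and scale it from 0 for the red control to 1 for the white. Have it flag poor growth, which distorts color, and reject plates where the pink control falls outside an agreed range.

To save labor, grow cultures in 96-well plates and spot one density with a multichannel pipette, reserving dilution series for growth tests. Pigment takes time, so photograph a pilot on days three, four and five and adopt the earliest that resolves the pink control. If you need results within two days, RT-qPCR of the reporter is better, while plating for single colonies is better for variegation.

Before launch, have every site score the same eight to ten blinded strains on three occasions. If a site disagrees, send it centrally poured plates: if the gap closes, its medium is responsible, and otherwise check imaging and incubation.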